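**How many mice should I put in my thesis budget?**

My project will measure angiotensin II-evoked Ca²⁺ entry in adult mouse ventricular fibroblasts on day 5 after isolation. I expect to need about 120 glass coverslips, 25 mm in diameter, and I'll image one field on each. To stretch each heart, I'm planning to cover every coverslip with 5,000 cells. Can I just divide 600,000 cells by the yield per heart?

**Best answer**

Change the plating before you do that division. Spreading 5,000 cells over about 490 mm² gives around 10 cells/mm². By day 5 you'd have myofibroblast-like cells with blunted angiotensin II-evoked release and no measurable entry, so those mice wouldn't answer your question. For entry, grow them above about 300 cells/mm².

Covering a whole coverslip that densely takes about 150,000 cells. Fortunately, it's local density you need, and a small island of 10,000 will do:

1. Start each heart's ventricular non-myocytes in a 25 cm² flask of medium 199 plus 10% fetal calf serum, 0.1 µM insulin and antibiotics. Give them fresh medium two hours in.
2. Harvest with trypsin after 24 hours, wash, count and resuspend to 1,000 cells/µL.
3. Put 10 µL on a dry coverslip, and don't let it get wider than about 6 mm. Density equals attached cells over πd²/4 for diameter d, so that's about 350 cells/mm², assuming they all stick.
4. Leave it for 1–2 hours in a humidified incubator, then feed with 1–2 mL of medium.
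5. For at least the last 24 hours, use 0.01% bovine serum albumin instead of serum.
6. On day 5, give the cells 30 minutes in 5 µM Fura-2 AM at room temperature. Measure release using 100 nM angiotensin II in Ca²⁺-free solution with 300 µM EGTA, then switch to 2 mM Ca²⁺ for entry.
7. Take your field from the island's interior and match nuclear counts between groups, or a density difference could masquerade as a treatment effect.

Your 120 coverslips now need 1.2 million cells, plus spares. Divide that by your own yield per heart, counted at step 2. Then work out how many independent hearts your statistics require, since coverslips from one mouse aren't biological replicates. Budget for the larger of those two numbers.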